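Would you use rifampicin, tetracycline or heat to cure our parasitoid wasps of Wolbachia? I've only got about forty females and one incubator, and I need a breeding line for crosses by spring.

I'd use rifampicin, which usually clears Wolbachia within two or three generations. Tetracycline at 1 to 5 mg/ml is the fallback if rifampicin is poorly tolerated. Heat is less reliable and would tie up your only incubator.

First check that your stock produces males. If it is all female, Wolbachia may be causing parthenogenesis, and curing could leave you with only sons, so try just five females.

1. Keep 15 females untreated as your backup and infected line. Split the other 25 between 1 and 5 mg/ml rifampicin in honey solution or 10% sucrose.
2. Offer it as their only food for 48 hours, shaded and replaced daily. Food dye shows who has drunk.
3. Give each mated female her own hosts and keep the later broods, since the earliest eggs are likeliest to be infected.
4. Repeat for three generations, testing mothers after laying by wsp or ftsZ PCR, with a host gene and an infected control. Keep several negative families.
5. Rear for two generations without antibiotic before crossing, and retest about ten wasps per line each time, since suppressed infections can rebound.

Mate treated females to their brothers, because infected stock males may be incompatible with them and leave you without daughters. At two to three weeks per generation, allow three to four months.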